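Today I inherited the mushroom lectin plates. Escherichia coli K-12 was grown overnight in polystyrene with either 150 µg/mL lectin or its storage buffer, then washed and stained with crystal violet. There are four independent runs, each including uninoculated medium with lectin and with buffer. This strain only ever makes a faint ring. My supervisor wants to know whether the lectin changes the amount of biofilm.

These absorbances come from anything that holds dye after washing, including cells, matrix and possibly lectin stuck to the plastic. Bacteria might degrade the lectin or compete for the surface, so its background in sterile wells need not carry over to cultures. Those mechanisms are unconfirmed, and I must check my own plates.

First I will plot all four raw groups. If sterile lectin wells clearly outstain lectin cultures, they cannot represent the background there. Subtracting them would produce negative biofilm, and clipping to zero would still suggest inhibition. Lower sterile readings would not prove additivity either.

I will therefore use sterile medium with buffer as the blank for both cultures, confirming that buffer cultures clearly exceed it. Across the four runs I will test D, lectin culture minus buffer culture. Separately I will report I, sterile lectin minus sterile buffer.

If anywhere from none to all of that interference persists, the effect lies between D − I and D, apart from sampling error. A D near zero means no detectable change in staining. Microscopy can settle any remaining ambiguity.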